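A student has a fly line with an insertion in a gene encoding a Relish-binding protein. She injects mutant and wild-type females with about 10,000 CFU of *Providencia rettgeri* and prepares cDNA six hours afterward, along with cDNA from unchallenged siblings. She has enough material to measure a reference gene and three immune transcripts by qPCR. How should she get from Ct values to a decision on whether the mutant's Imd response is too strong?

Begin with the measurement. If each PCR cycle doubles the product, normalized abundance is proportional to 2^(−ΔCt), where ΔCt = Ct(target) − Ct(reference). Subtracting the mean infected wild-type ΔCt gives ΔΔCt, so the expression ratio is R = 2^(−ΔΔCt).

Next, connect expression to signaling. Let a transcript's abundance be f(s), where s is Imd activity. Losing an inhibitor raises s to s′, giving R = f(s′)/f(s). If f is flat over that range, R equals one however real the defect. Diptericins can behave this way under her conditions, although saturation is an unproven explanation. *Attacin D* (*AttD*) can still rise.

Now allow a second input. A regulator near the receptor, like Pirk, restrains Imd's contribution generally. One like Pickle restrains transcription driven by Relish alone, so its loss may leave a joint Imd and Toll target unchanged. Detecting either kind therefore calls for a transcript with room to rise and dependence on Imd alone.

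These requirements give her the procedure.

1. She should calculate R for *AttD* as the primary result, including the unchallenged flies to assess basal expression.
2. She should add *Defensin*, a shared target in this infection. R above one for both fits general restraint, while R above one for *AttD* only suggests Relish-only selectivity.
3. She can use *DptA* to verify induction, without requiring agreement.
4. She should check that a *pirk* mutant gives R above one, since the evidence is narrow and labs disagree. Failure calls for another transcript or a weaker challenge.
5. She should confirm the phenotype by rescue or over a deficiency, because background mutations can alter f for one gene.

Finally, the inputs themselves vary with the stimulus, even for *AttD*. With a different challenge, she must choose again, favoring transcripts whose induction is lost in *Relish* mutants but retained in *spätzle* mutants.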